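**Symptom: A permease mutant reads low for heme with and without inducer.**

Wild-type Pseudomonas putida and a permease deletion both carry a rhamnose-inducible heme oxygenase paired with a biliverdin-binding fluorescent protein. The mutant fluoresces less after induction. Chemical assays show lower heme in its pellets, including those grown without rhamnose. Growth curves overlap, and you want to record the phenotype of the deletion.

**Action:** Measure heme in both strains without the sensor before assigning a phenotype. Grow empty-vector, uninduced and induced cultures side by side in biological replicate. Assay heme chemically, normalize to biomass, and divide mutant by wild type within each condition. Attribute only the empty-vector ratio to the deletion.

**Reason:** Uninduced cells may still make oxygenase, which consumes heme and can unbalance each genotype differently. Neither chemical agreement nor healthy growth excludes this, and the deficit can become an excess without the construct. Meanwhile, record only "lower heme in sensor-carrying cells."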